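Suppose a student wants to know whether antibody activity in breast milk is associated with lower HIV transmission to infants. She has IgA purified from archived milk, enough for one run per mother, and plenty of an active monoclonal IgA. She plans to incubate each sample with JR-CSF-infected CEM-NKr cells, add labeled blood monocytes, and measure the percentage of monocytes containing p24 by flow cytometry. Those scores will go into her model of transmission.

**1. What is the usual approach, and what is wrong with it?**

People borrow CEM-NKr targets from cytotoxicity assays. With primary monocytes, these can yield no detectable phagocytosis under conditions where infected primary CD4+ T cells work well. She could use up her milk and wrongly conclude that its activity is unrelated to transmission.

**2. What should she do before thawing any samples?**

The finding varies among laboratories, so she should try both infected targets with one monocyte preparation. Each gets the active monoclonal, a matched irrelevant IgA and no antibody, followed by three hours at three monocytes per target. She can use any target on which the active antibody clearly exceeds background. If both fail, she should examine antibody binding and monocyte CD89. Without this comparison, she should use primary CD4+ T cells.

**3. Which number belongs in her model?**

She should set the p24 gate using no antibody, then calculate the percentage of positive monocytes with milk IgA minus that with irrelevant IgA. That difference, measured on her chosen target, is each mother's score.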